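When does a silent test mean that nothing happened? In cochlear-implant users, one brain response marks the switch from steady to fluctuating pulses. Make the fluctuations shallower and it usually disappears, for reasons unknown, although a different signal in the same recording shows that the brain is still following them.

Vaccine laboratories meet another misleading silence. They often measure mild Newcastle disease vectors by the injury visible in cultured cells. Some cells become infected while barely changing their appearance, and the count comes out too low.

The two share a logic, whatever their mechanisms: the observer waits for a further response that the underlying event need not produce.

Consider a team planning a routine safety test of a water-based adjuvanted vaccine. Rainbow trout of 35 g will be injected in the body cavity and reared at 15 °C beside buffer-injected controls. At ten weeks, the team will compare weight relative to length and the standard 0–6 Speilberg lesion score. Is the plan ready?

This verdict also hangs on a further response, so harm that stops short of it will pass unnoticed. Where the audiologist awaits a change signal and the virologist injured cells, this scorer awaits adhesions, which stick organs together or to the body wall. Pigment counts only at grades 5–6, yet trout acquire it without adhesions, even from oil-free vaccines. Abdominal fluid can meanwhile pass for healthy weight. The vaccine could look gentler than it is.

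The team should first add uninjected controls and a three-week sampling, since early reactions can fade. Pigmentation and adhesions each need their own 0–3 grade. Two further findings escape all such scores and must be sought deliberately. For fluid, check for a distended belly and then look inside. For microscopic deposits of the clotting protein fibrin, preserve the injection site and major organs, stain with martius scarlet blue, and compare with controls of the same date.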